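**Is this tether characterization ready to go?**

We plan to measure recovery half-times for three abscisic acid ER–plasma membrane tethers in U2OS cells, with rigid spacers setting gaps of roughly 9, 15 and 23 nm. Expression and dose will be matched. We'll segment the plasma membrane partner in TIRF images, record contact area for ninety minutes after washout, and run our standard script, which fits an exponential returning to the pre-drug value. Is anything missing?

**Best answer**

People will warn that TIRF brightness varies with gap width, but you are measuring segmented area of the partner that stays at the plasma membrane.

The weak spot is that molecules of unequal reach get one observation window and one assumed endpoint. When an interface is held at many points, reach can influence both how fast it separates and how much stays attached, probably because longer molecules engage in greater numbers over more surface. A fit with a fixed endpoint has to express both differences as a rate.

Your script will thus turn residual contact into an inflated half-time, with the 23 nm tether most at risk. You would also report all three as fully reversible without having seen it.

For this system the trend is known, even though its cause isn't proven. The longer the rigid spacer, the faster contacts form, the larger they become, the more slowly they dissolve and the higher they level off. Sharing a dimerizer doesn't equalize recovery, and the shortest tether doesn't hold longest.

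Make two changes before running. First, book several hours: the spacer-free half-time is already about an hour, so ninety minutes won't define a plateau. Pilot the 23 nm construct and let it set the recording length. Second, change the model to A(t) = P + (A_peak − P)exp(−k_off·t), leaving P free. For each spacer, report ln2/k_off and the residual fraction, (P − A₀)/(A_peak − A₀), with A₀ taken before the drug goes on.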